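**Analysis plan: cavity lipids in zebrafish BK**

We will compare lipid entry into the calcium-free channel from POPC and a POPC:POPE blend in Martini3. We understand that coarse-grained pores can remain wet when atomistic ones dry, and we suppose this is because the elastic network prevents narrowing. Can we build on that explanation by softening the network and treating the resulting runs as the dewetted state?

A quick result from softened networks could label a still-wet pore as dewetted and credit it with the wrong lipid preference. Restricted narrowing is only one possible cause. Martini3's water and interaction parameters could also be responsible, and the two resolutions differ in electrostatics as well as restraints.

**Basis.** In calcium-free Aplysia BK with intersubunit bonds, the hydrated pore admits little lipid. Water exclusion increases entry markedly and nearly eliminates the membrane difference. We will check whether our channel shares the hydration mismatch by comparing water and lipid counts with atomistic data for the same state.

**Conditions.** If drying occurs only atomistically, each membrane will gain a water-excluded arm as our best approximation of dewetting. We will remove cavity water and prevent its return with a repulsive sphere, tuned from a 1.1 nm radius to dry only the cavity. Network and backbone restraints will match the wet arm.

**Reporting.** Each arm will receive tens of microseconds and its own composition estimate, with errors from independent replicas. We will keep the network unchanged and classify pores by their measured water content.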